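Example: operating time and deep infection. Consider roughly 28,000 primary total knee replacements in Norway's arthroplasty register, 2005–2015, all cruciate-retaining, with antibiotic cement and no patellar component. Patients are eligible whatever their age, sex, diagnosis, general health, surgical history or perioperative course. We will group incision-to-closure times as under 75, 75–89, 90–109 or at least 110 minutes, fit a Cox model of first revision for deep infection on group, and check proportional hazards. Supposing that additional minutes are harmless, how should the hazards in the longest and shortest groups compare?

The telling detail is that patients enter regardless of surgical history or perioperative course, while the model contains only duration. Operations run long for reasons. Previous fracture or osteotomy, obesity and intraoperative complications all add minutes, and each can raise infection risk independently. Men also tend to have both longer operations and more infections.

Could this imbalance be large enough to matter? Male sex and obesity are common, and the rarer difficult cases will be concentrated in operations lasting at least 110 minutes. Standardising the implant and cement removes none of these differences, which mostly push in the same direction. A satisfactory proportional hazards check offers no protection either, because a confounded ratio can be perfectly steady over time.

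We should therefore expect a higher hazard in the longest group even though the minutes are harmless, by an amount the design alone cannot predict. Adjusting for patient factors and restricting the analysis to uncomplicated operations on previously unoperated knees should move the ratio towards one, although unrecorded difficulty may leave some excess.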